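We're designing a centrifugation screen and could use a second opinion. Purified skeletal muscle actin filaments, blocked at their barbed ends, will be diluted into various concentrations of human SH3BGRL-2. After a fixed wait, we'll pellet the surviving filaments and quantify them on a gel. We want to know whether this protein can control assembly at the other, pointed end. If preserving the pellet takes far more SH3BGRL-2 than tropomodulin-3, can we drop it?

Your pellets report resistance to subunit loss, which can be a poor guide to assembly. On purified skeletal muscle actin, the relatives SH3BGRL and SH3BGRL-3 inhibit growth at doses about 100 to 250 times below those that slow loss, while tropomodulin-3 does both at similar doses. Whether SH3BGRL-2 follows its relatives is an open question, but if it does, you would discard a potent inhibitor.

Take the dose giving half-maximal pellet protection as a provisional midpoint. Prepare seeds from 0.8 µM filamentous actin and 8 nM capping protein. Incubate them with SH3BGRL-2 for final concentrations of zero, 1/100, 1/10 and 1 times that midpoint, and set up 0.2 µM tropomodulin-3 as a positive control. Add 2 µM actin monomers, 8% pyrene-labeled, in polymerization buffer, and read the initial slopes in a fluorimeter.

If halving the slope takes about the full dose, one midpoint is enough. If even tropomodulin-3 does nothing, check that the barbed ends are capped. If only SH3BGRL-2 fails, or the signal rises faster, look for extra filaments by microscopy. Both relatives start new filaments at micromolar doses, and similar behavior could hide inhibition here. Should inhibition require micromolar protein, use sedimentation velocity to test whether it is tying up monomers.

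Strong inhibition at the low doses calls for full curves. Titrate SH3BGRL-2 and tropomodulin-3 against growth, starting at low nanomolar concentrations. For matching loss rates, polymerize 10 µM actin (20% labeled) with 0.1 µM capping protein, incubate with each dose, dilute to 0.5 µM actin, and fit an exponential decay. Normalize all rates to controls lacking test protein, and report growth and loss midpoints separately.

Drop SH3BGRL-2 if it also does little against growth, with a working control and no extra filaments. Keep it if the low doses inhibit.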